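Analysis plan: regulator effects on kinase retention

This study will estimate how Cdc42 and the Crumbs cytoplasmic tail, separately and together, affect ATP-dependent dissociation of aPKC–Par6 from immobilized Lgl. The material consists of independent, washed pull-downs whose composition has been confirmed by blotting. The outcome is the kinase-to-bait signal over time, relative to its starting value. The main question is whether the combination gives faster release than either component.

Primary comparisons will use only beads preloaded with 10 µM ADP and 10 mM MgCl2, then assayed at 16 °C with 100 µM ATP. Untreated complexes act largely nucleotide-free, so ATP alone rapidly dissociates most of them, masking the regulators' presumed effect on ADP departure.

We will fit F(t) = P + (1 − P)exp(−kt), where P is the retained plateau, and compare k(1 − P), or early slopes for slow curves, against ATP alone. As occupancy is unmeasured, each preparation must show that preloading suppresses ATP-only release and that both regulators together restore it.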